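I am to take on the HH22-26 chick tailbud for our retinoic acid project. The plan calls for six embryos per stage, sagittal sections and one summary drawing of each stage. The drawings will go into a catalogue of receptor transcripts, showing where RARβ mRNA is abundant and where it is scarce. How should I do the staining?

This gene in this tissue makes me hesitate, since it often serves as a proxy for a pathway. Proxies miss activity wherever their own additional requirements go unmet. Late tailbud has active retinoic acid signalling but little RARβ, possibly reflecting its response element, so a signalling map would call for Crabp2.

That error, however, needs an inference from the transcript to something upstream, and the catalogue makes none. RARβ mRNA is itself what I am asked to find. If it is scarce, a pale drawing is correct.

I will make an antisense RARβ probe, run standard in situ hybridisation with the usual sense control, and draw what stains.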